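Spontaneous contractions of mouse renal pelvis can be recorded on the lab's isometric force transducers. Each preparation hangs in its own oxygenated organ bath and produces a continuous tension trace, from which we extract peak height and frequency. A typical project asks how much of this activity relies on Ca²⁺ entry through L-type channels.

1. Reserve baths for nicardipine, isradipine, the selective T-type inhibitor TTA-A2, and parallel vehicle. The force lost to one blocker cannot be called the L-type share, because 1 µM nicardipine may preserve the rhythm and spread of Ca²⁺ waves that 1 µM isradipine renders undetectable.
2. Dose cumulatively by factors of ten from 1 nM to 10 µM, since selectivity depends on concentration. Measure minutes ten to fifteen after each addition, noting irregular contractions.
3. Compare the curves. Submicromolar inhibition by both dihydropyridines favours L-type dependence. Otherwise, name the effective drug only, since resistance may reflect Cav1.3 and isradipine may act through Cav1.3, T-type channels, or both.
4. Consult the TTA-A2 curve for a T-type contribution, remembering that similar effects need not share a target.
5. Finish with 60 mM KCl to confirm dihydropyridine activity. Depolarisation deepens block, so a lost response cannot prove block during spontaneous beating.
6. Seek genetic confirmation, such as cell-specific deletion, before naming a subtype. Direct evidence for either explanation is lacking.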